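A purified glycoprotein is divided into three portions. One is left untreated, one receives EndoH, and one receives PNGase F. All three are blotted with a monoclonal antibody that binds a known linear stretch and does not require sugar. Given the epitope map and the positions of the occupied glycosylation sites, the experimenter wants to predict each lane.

The usual prediction gives PNGase F the strongest band, but it wrongly assumes that the uncovered peptide is unchanged. Signal depends on both protein amount and antibody binding. PNGase F converts glycosylated asparagine to negatively charged aspartate, so an epitope spanning that site is altered, even between its critical contacts. Binding, and hence signal, can vanish. EndoH retains the asparagine and may preserve detection.

Therefore, overlay the sites on the whole epitope and, where they overlap, predict a possibly blank PNGase F lane. This mechanism is plausible but unproven, so check with a protein stain and an antibody against a distant epitope.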